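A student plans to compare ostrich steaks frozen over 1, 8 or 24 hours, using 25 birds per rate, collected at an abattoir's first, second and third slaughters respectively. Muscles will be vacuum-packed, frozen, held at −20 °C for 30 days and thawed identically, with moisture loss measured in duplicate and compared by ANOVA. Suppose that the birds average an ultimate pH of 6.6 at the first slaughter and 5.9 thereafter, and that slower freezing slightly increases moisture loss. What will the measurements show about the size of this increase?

Let's write the three groups side by side. The 1-hour steaks come from birds at pH 6.6, and the 8-hour and 24-hour steaks come from birds at pH 5.9. Packing, storage and thawing match, but the starting meat does not, so we have to ask whether that difference affects moisture loss.

It does, and strongly. Muscle proteins hold the least water near their isoelectric point, at roughly pH 5.0–5.3. At pH 6.6 they carry more net charge, the filament lattice is more open, and the meat retains water much as dark, firm, dry meat does. The first group would therefore lose less moisture even if we froze everything at the same rate. As a rough estimate, a gap of 0.7 pH units could be worth a few percentage points of loss, which would rival or exceed a slight freezing effect.

Now we look at direction. The meat that holds water best gets the fastest freezing, so the two effects add together. Using 25 birds and duplicates does not average this away, because the pH difference belongs to the whole batch. ANOVA will simply assign it to freezing rate. Adjusting for pH afterwards is also unreliable when the groups barely overlap.

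We should therefore expect the measurements to overstate the increase, with a marked jump from 1 to 8 hours and a much smaller rise from 8 to 24 hours. The latter comparison is matched for pH and is the better guide, although it still compares different slaughter days. To measure the true effect, we should cut three steaks from the same muscle of each bird, randomly assign one to each freezing rate, and analyse with bird as a block, recording pH throughout.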